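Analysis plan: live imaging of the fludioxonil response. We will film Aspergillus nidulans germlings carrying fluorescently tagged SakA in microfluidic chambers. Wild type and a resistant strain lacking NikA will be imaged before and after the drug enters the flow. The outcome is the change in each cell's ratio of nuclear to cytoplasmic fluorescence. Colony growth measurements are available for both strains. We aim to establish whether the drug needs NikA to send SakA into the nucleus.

We will first scale exposure to the wild-type IC90, the concentration inhibiting growth by 90%, perfusing both strains with vehicle and 1, 10 and 100 times that value. NikA dependence will be judged at the lowest doses producing clear nuclear accumulation in wild type.

One high dose could mislead, because excess fludioxonil can activate SakA even in resistant sensor mutants. A mutant response confined to the top dose will therefore be reported as bypass. Because the boundary is uncertain for germlings in chambers, we will report the dependent range actually observed.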